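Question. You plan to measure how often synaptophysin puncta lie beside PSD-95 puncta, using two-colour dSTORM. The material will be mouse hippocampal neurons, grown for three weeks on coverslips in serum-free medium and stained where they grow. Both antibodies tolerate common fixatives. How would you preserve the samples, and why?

Model answer. Proximity will be measured after chemical treatment, which can move soft material while preserving it. Muscle processed into resin, for example, has more tightly spaced filaments than fresh muscle.

For a fixative to create false partners by clumping, however, the objects must be free to meet. Isolated terminals in suspension are, and even brief, cold formaldehyde clumps them, probably because quenching is incomplete. They call for the crosslinker EGS instead.

These neurons are attached to glass before any fixative arrives, so their terminals cannot drift together. Ordinary formaldehyde fixation is appropriate. I would use 4% in PBS for about 15 minutes, rinse, permeabilize, block and stain, and then count the pairs as usual.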